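Until enough time has passed, "slow" and "never" give the same reading. Consider cancer cells exposed to a drug that blocks the enzyme MTAP. Some lines respond within six days, while others need twelve, possibly because they compensate at first by producing more enzyme. A six-day screen rejects the second group as insensitive, even though its positive control works.

**Exercise**

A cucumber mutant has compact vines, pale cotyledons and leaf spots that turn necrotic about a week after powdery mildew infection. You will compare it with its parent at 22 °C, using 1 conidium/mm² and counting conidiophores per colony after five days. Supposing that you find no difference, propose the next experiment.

**Solution**

The five-day count, like the six-day screen, closes before a response has developed. The mutant corresponds to the slow cell line: while its tissue remains alive, the fungus may reproduce freely. Its resistance would then be underestimated, and useful breeding material lost.

The drug example suggests waiting, but the right spore dose has to come from knowledge of mildew. In Arabidopsis, resistance linked to late necrosis can depend on inoculum density, probably because more spores provoke earlier and wider tissue death. Whether cucumber behaves likewise needs checking.

Inoculate both genotypes at about 100 conidia/mm², with a sparse set for comparison. Harvest on day seven, provided that lesions have been visible for about three days. Count conidiophores per mm² of leaf, because individual colonies will be inseparable. Late resistance should appear as reduced sporulation here despite normal early growth in the sparse set.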